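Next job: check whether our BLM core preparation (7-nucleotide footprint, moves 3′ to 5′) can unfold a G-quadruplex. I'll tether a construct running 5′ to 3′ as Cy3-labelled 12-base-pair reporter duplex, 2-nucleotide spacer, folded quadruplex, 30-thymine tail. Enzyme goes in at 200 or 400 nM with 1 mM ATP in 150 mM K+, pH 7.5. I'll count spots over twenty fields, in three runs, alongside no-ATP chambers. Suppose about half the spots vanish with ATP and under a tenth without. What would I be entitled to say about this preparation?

Your readout is loss of the reporter strand, so a wrong conclusion would require that strand to leave in an ATP-dependent way while the quadruplex stayed folded. The no-ATP chambers account for bleaching, spontaneous melting and tether loss, but they cannot show where an active helicase started.

The route I would consider first is BLM loading on the spacer or the quadruplex itself and unwinding only the duplex. To mislead you, this would have to explain most of the roughly forty-point excess loss. Two nucleotides wedged between folded structures are far short of a seven-nucleotide footprint, and binding to the quadruplex surface does not supply the single strand that the motor needs. Making enough room there would itself mean opening part of the quadruplex. Entry at the duplex's blunt end is also inefficient for BLM, even allowing for your high concentrations. Meanwhile, the thirty thymines offer an excellent loading site, from which 3′ to 5′ travel meets the quadruplex before the reporter. Bypass should be minor, and a tailless construct would measure it if you wanted a number.

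The other possibility is that the responding molecules were never folded. That would require something like forty percent of them to be open, which is unlikely for a quadruplex that folds well in 150 mM potassium.

You would be entitled to say that the preparation is an active helicase that can unfold this quadruplex and go on to unwind the adjacent duplex in an ATP-dependent reaction, with about half the molecules losing their reporter under these conditions. That fraction is not an efficiency per encounter, since enzymes may try repeatedly or unfold the quadruplex without finishing the duplex. The result also leaves open whether binding alone helps to loosen the quadruplex, because that would not release the dye.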